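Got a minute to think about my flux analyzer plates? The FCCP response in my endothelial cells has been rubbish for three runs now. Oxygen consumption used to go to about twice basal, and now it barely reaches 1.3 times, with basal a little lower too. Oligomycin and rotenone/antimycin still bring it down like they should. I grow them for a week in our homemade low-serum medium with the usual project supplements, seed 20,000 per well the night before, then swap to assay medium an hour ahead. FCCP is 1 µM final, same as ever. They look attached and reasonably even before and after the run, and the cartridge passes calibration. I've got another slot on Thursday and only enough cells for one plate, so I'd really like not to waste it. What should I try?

My best bet is that 1 µM FCCP is no longer the right effective dose, either because the stock has deteriorated or because the cells have changed. The lower basal rate makes me suspect the cells or medium too, so use Thursday to test both.

- Make fresh FCCP and titrate to 0.5, 1, 1.5 and 2 µM final in separate wells, alongside the old stock at 1 µM. Too much also suppresses respiration. Recovery with fresh 1 µM alone implicates the stock.
- Make fresh assay medium with 10 mM glucose, 1 mM pyruvate and 2 mM glutamine, at pH 7.4 and 37°C. Missing pyruvate can flatten the maximum.
- Move some cells into complete commercial endothelial medium now, and give them the same titration. If only those recover, suspect your homemade medium or supplements.

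Use at least three wells per condition, dropping to two fresh doses on a 24-well plate. Count nuclei afterwards, since fewer cells could explain the lower basal rate. If nothing helps, thaw an earlier passage and test for mycoplasma.

What exactly are the project supplements, and did any batch change three runs ago? A week with something that limits mitochondrial fuel oxidation could produce this pattern as a real effect, so include a group without them if you can.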